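A physiologist might assume that rat visceral fat behaves alike in identical dishes, whenever it was collected. Yet angiotensin II suppresses a lipid-handling gene in fat taken six hours after lights-on, and not in fat taken at dawn, probably because a signalling protein fluctuates. Tissue keeps its donor's condition after removal.

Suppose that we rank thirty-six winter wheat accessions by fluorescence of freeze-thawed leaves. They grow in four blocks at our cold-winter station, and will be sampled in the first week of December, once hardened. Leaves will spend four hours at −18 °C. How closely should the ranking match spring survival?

Here too, a collection date fixes a physiological state that uniform handling won't erase. The plant is the donor, and accumulated frost replaces time of day. Expect a weak correlation, about 0.5 at best, with hardy accessions misplaced. Leaf membranes may need natural freezing before they reflect the plant's tolerance. Late-winter sampling usually does better, at roughly 0.4–0.8.

1. Wait until February, after weeks of frost and before spring growth.
2. Collect ten undamaged leaves per accession across blocks, then freeze, thaw and measure them.
3. Across accession means, check that reaction-centre density (RC/CSo and RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS) all correlate negatively with dissipation (DIo/CS).
4. If signs are positive or mixed, resample later.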